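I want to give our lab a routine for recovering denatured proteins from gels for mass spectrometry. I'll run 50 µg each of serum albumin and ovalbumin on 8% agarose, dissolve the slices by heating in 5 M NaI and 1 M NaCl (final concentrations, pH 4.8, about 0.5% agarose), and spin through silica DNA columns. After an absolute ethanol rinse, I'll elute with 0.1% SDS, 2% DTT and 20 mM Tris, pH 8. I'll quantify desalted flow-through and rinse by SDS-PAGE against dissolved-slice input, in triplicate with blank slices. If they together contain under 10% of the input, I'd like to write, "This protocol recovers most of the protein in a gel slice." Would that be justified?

If the protocol works, protein binds the silica, stays through the rinse and comes off in the eluate, so you'd find little in the flow-through and rinse. Now, what if it binds and never comes off? You'd find exactly the same thing.

Let me see whether your controls close that gap. Dissolved-slice input gives you a sensible denominator, although it misses anything lost during dissolution. Desalting deals with iodide disturbing the gel, blanks cover background, and triplicates show reproducibility. None of those follows the protein after it enters the column.

So can we assume elution is nearly complete? SDS and pH 8 should favour release, since both the coated protein and the silica become negatively charged, and DTT will break disulfides. But these proteins have been heated in concentrated salt near their isoelectric points, then rinsed with absolute ethanol. They could well be aggregated on the membrane, and a brief pass of 0.1% SDS may not redissolve them. There's also the amount of detergent. At roughly 1.4 µg of SDS per microgram of protein, 50 µg needs about 70 µg, which is everything in 70 µl of your eluent. A typical small column elution could fall short.

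Protein lost during desalting would also make the flow-through look reassuringly empty. You could therefore meet your 10% threshold while recovering very little, so that result wouldn't justify the sentence.

The fix is small, because you're already making the eluate. Run it on the same SDS-PAGE gels against a dilution series of the input, correcting for volumes and for any loss in desalting that input. If it consistently holds more than half, write, "This protocol recovered X% of albumin and Y% of ovalbumin from dissolved gel slices."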